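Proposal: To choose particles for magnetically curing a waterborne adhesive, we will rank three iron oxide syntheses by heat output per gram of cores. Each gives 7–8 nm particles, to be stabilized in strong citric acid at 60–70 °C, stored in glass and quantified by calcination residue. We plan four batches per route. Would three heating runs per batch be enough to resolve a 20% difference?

Review: The replicate count depends on a denominator obtained by weighing whatever is left. A catch-all quantity overstates the component of interest, and if the surplus differs between groups, repetition merely makes a biased comparison more precise. Drug metabolism assays have a comparable difficulty. Some drug disappears without being metabolized, in amounts that differ inexplicably among enzyme preparations, so a shared correction can invent or conceal activity.

Your residue will include iron that the warm acid has turned into soluble complexes and ultrasmall particles. These calcine to oxide but supply almost no heat in the coil. They often make up around half the iron, and the proportion can vary enough to mimic your 20%. You might select the least etched product while believing it has the best cores.

Budget first for magnetometry on all twelve final fluids, and normalize each to its own magnetic oxide mass. Extrapolate each frozen aliquot's background-corrected high-field moment to zero field, then divide by about 50 A·m²/kg, confirming core size after treatment. Retain calcination as a check on total iron. Then set the number of runs from the scatter in these corrected values, allowing for uncertainty in each route's specific magnetization.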